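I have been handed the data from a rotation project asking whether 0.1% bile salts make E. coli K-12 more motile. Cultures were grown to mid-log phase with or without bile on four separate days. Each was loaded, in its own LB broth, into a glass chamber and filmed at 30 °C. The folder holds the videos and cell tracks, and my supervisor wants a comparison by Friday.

Before comparing anything, I should ask what these cells were moving through. Bile causes trouble in motility plates because it can soften 0.3% agar, even at this dose. A wider halo might then reflect a gel that is easier to cross. These cells were filmed in broth, however, so there was no gel to weaken. They also stayed in their growth medium, so I need not worry about a response fading after bile removal. The ordinary comparison is the right one.

I will check some tracks against the videos, look for drift, and apply the same tracking settings and definition of a motile cell to both groups. For each culture, I will calculate the motile fraction as swimming cells divided by all cells counted. Each swimmer's speed is its path length divided by elapsed time.

Then I will summarise by culture, pair treated and untreated cultures by day, and give the differences with confidence intervals. If the bile-treated cells are consistently faster, I can report faster swimming in bile under these conditions.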